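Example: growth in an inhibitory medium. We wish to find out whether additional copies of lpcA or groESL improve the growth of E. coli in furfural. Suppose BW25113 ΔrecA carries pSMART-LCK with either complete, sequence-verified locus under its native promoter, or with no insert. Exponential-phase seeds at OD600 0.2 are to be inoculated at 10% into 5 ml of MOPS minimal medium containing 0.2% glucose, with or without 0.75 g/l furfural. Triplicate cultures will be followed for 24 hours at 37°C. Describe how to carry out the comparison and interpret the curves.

Grow all three strains side by side, with and without furfural. A locus improves tolerance if its strain reproducibly outgrows the empty-vector control in furfural, by more than any advantage it has in plain medium.

Start three independent colonies of each strain, maintaining kanamycin selection throughout. Add 0.5 ml of seed to 4.5 ml of medium, giving an initial OD600 of about 0.02. Use identical capped tubes and shaking, and include uninoculated blanks for both media. Read OD600 every hour or two, plot its logarithm against time, and compare lag, maximum growth rate and density at fixed times.

Without furfural, expect similar curves, levelling off as the glucose runs out. With furfural, expect a longer lag and slower growth. Earlier recovery or a steeper slope indicates a benefit, whereas a curve matching the control indicates none at this dose. The whole curve matters because cells reduce furfural to the less toxic alcohol, so a slower strain may catch up by 24 hours.

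Could simply carrying or transcribing extra DNA produce an advantage? A few kilobases on a low-copy vector are a slight burden, which would tend to slow growth, and the furfural-free cultures reveal any general growth effect. Both inserts are intact genes under their own promoters, so the empty vector is the appropriate control. A furfural-specific improvement therefore shows that additional copies of that locus increase tolerance.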